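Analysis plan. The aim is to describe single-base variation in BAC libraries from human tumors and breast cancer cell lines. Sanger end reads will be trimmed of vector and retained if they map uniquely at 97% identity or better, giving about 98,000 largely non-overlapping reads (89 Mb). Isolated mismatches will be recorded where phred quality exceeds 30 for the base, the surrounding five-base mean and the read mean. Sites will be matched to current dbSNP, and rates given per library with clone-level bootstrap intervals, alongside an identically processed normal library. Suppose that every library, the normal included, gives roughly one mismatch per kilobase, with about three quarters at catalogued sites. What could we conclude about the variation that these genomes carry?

Let's start with what produces a mismatch. Each read comes from one cloned haplotype, so a difference from the reference could be an inherited allele, a somatic mutation or an artefact. One per kilobase gives us about 89,000 sites, roughly the rate expected between two human haplotypes.

Could these be mostly sequencing errors? Phred 30 means one error per thousand bases, uncomfortably like our signal. But that is the floor, and most retained Sanger bases should score 40 or better, suggesting very roughly one error per 10 kb. We can also ask what we would see with no real variants at all. Errors would hit catalogued positions largely by chance. Current dbSNP is dense, covering perhaps a third of positions, but that is far short of three quarters. If nearly all real variants are catalogued, solving for the mixture makes roughly 60 to 65% of our calls real, even with that generous allowance for chance. Requiring the same allele and checking population frequency would sharpen this estimate. Errors can therefore explain a minority of calls, but not the bulk.

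Next, could tumor mutations be hiding in the total? At a rough 1 to 10 per megabase, they would contribute about 1% or less of our 1,000 mismatches per megabase. They would also be swamped within the 250 uncatalogued calls per megabase, where errors are probably the main contributor. The normal library giving the same figures fits that picture.

We can conclude that these genomes differ from the reference at about the ordinary human rate, somewhat under one true substitution per kilobase, and that the variation is predominantly known, inherited polymorphism. There is no gross excess in the cancers, although a typical somatic burden would be invisible here. Calling any novel site somatic would require resequencing it alongside matched normal DNA.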